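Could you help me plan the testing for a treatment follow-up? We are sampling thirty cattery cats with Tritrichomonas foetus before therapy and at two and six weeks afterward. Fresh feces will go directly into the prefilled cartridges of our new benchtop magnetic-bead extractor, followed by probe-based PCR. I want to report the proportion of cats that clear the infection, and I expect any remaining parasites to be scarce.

Wash the feces before loading them, or inhibitors carried into nearly every extract could make lightly infected cats look cured. Working in a hood with chloroform-resistant tubes, mix 100 mg vigorously with 1 mL of chloroform:methanol (2:1). Spin for 5 minutes, remove both liquid phases, and dry all solids at 40°C before extraction. DNA barely dissolves in this solvent, and you can hope to regain three or four cycles. Evidence comes from a single platform, so confirm on split pretreatment samples that positives hold and added control DNA is less delayed.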